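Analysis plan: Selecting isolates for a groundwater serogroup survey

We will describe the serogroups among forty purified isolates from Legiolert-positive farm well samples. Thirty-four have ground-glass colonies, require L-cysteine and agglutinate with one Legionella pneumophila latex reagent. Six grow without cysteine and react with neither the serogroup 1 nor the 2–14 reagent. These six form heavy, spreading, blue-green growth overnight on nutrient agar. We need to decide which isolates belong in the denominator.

The usual rule excludes isolates that grow without cysteine and fail latex agglutination. Its flaw is that some environmental L. pneumophila do both, so the two tests can wrongly exclude the same isolate. That concern applies to typical Legionella colonies whose growth without cysteine is slow and sparse. Such isolates remain presumptive until mip qPCR or MALDI-MS settles their identity.

Our six isolates produce heavy, pigmented growth overnight on ordinary nutrient agar. L. pneumophila does not do this, and the appearance suggests a pseudomonad. We will therefore apply the usual rule, as follows.

1. We will verify that the media and latex controls passed and that each record describes a pure culture.
2. We will exclude the six as non-Legionella isolates, recording growth rate, pigment, cysteine independence and latex results as the reasons. Their exclusion requires no further passage or species testing.
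3. We will retain the thirty-four cysteine-dependent isolates and classify each as serogroup 1 or serogroups 2–14. They will receive the routine species check for latex positives, since latex can cross-react, and any identified as another organism will be removed.
4. We will divide the number in each serogroup category by the total retained, and present both counts and percentages. Where several isolates came from one farm well, we will also summarize the results by farm well.
5. We will list the excluded isolates in a separate table so that readers can reconstruct the denominator.

These decisions concern the purified isolates only. Recovering a fast-growing organism does not establish that its source tray lacked L. pneumophila, so this analysis will not relabel any tray as a false positive. That would require species testing of its other positive wells and any positive dilution trays.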